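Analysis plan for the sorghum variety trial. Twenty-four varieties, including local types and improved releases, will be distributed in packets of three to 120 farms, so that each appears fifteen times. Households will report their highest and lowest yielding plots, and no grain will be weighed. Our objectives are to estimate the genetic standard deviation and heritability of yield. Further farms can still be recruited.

Each ranking arises from genetic differences plus plot noise, so only upsets reveal how far apart varieties lie. Near-constant winners and losers receive enormous variances, and weighting then largely removes both tails, understating genetic SD.

We will therefore revise replication before sowing. If genetic SD is expected to be under twice residual SD, we will recruit about 30 farms per variety. Otherwise we will allow for more than 100. These guides rest on limited single-environment simulations, so we will simulate our allocation across plausible ratios, recording bias and failed fits.

We will fit a Thurstonian model with normal errors, residual variance one and a reference mean of zero. Covariances from the inverse observed information will be converted to quasi-variances q. The means will then enter a REML model with an intercept, random variety effects and weights 1/q. Heritability will be 1 − v/(2 × genetic variance), where v is the mean prediction error variance of pairwise differences.

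If q soars for the extreme means, we will retain every variety and either add farms or report only the order.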